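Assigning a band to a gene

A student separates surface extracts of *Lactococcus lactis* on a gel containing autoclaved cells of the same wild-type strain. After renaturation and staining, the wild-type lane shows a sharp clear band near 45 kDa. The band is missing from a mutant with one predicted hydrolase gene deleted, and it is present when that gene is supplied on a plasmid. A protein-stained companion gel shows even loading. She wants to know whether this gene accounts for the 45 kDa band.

Clear bands form where an enzyme refolds and cuts the embedded walls enough for material to leave the gel. The depleted region then takes up less stain. A weak hydrolase may cut a heavily cross-linked wall without releasing much, and so go unseen. When searching for such enzymes, as in a mutant that has blank lanes but still separates its cells, it is worth casting gels with a less cross-linked derivative of the same strain.

Here, however, the activity of interest already clears wild-type material. The substrate is adequate for this enzyme, and the ordinary reading holds. Loss on deletion and return on complementation, with even loading, show that the band depends on the gene.

The student should keep her present gels and finish the assignment as usual. She can identify the protein by mass spectrometry of the matching region of an ordinary gel, then confirm that the purified product digests the strain's walls in solution, testing native and stripped preparations. Her conclusion concerns this band and leaves open how many other hydrolases exist.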